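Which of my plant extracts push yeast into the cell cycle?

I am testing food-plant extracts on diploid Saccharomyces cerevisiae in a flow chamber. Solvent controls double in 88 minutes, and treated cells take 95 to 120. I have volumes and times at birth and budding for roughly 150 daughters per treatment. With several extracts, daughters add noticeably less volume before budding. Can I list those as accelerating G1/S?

Best answer: Check the minutes before you do. Over your range of doubling times, a daughter's G1 length depends on her birth size and hardly on how fast she grows. Since ln(V_bud/V_birth) equals specific growth rate times G1 duration, an extract that slows doubling from 88 to 120 minutes removes about a quarter of the log gain without accelerating anything. It could even conceal a delay.

Keep daughters born at least 100 minutes before filming stopped. Take the overlap of the central 80% of treated and control birth volumes and cut it into ten equal-width bins. In each, calculate treated minus control median G1 duration, then average the ten differences. List an extract only if its score is more negative than independent solvent replicates produce, and confirm it with 300 daughters. Less gain with unchanged timing just means slower growth.

The timing rule comes from nutritional slowing, and chemical slowing may differ. At a minimum, grow untreated cells on carbon sources covering your doubling times and check that their curves of duration against birth size coincide.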